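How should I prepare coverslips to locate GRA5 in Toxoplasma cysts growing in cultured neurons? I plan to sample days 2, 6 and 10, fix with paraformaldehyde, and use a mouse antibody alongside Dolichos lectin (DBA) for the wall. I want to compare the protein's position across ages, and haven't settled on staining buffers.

Your target must stay attached through repeated washing, and whatever is held lightly can leave along the way. Isolating a kinase complex on beads probably costs it its bound ADP, for instance, which hides its normal regulation. Here detergent could remove peripheral GRA5, making it seem to have retreated inward.

In fibroblasts, mature cysts are especially sensitive, and even 0.01% saponin does this if kept in the buffers. I would suspect the same in neurons. Give 0.01% saponin once for 10 minutes, then work without detergent. That pulse leaves day 1 to 3 walls DBA-negative in fibroblasts, so include a continuous-saponin coverslip at every age. It should reveal your young walls, and any rim missing there but present after the pulse suggests extraction.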